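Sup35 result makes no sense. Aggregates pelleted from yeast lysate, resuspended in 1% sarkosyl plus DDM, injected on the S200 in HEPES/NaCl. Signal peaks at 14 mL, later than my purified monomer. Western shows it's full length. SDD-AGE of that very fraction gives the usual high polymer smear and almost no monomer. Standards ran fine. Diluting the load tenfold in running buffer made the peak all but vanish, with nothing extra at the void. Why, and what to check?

My best bet is that the polymers stick to the column inlet or resin in detergent-free buffer, and some are carried off by the detergent you injected. Sarkosyl/DDM micelles run near BSA, around 14 mL, so that position would say nothing about Sup35 size. Large mammalian prion particles can elute there in these detergents, but that varies between labs and the mechanism is inferred, so test it for Sup35. Dilution takes sarkosyl to 0.1%, below its own critical micelle concentration, and leaves much less detergent to release anything. That would explain losing the peak without gaining a void signal. Sup35 monomer is also elongated and runs early, so eluting after it is less odd than it seems.

The second possibility is that dilution makes the polymers clump or stick to the tube, so they never reach the column. Less likely, smaller species elute and assemble afterwards, although almost no monomer on SDD-AGE argues against that.

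I'd check in this order:

1. Straight after a diluted sample run, inject the original sarkosyl/DDM buffer alone and blot the fractions. Sup35 appearing near 14 mL would be strong evidence for retention and release by detergent. Repeat the blank after cleaning, since micelles can give a UV peak themselves. They can also dominate light scattering, so MALS could falsely confirm a small size.
2. Dilute tenfold into running buffer and, separately, into the original detergent buffer. Apply your usual spin or filtration, then blot what remains. Loss only in running buffer points to a problem before injection.
3. Inject the sample diluted in detergent buffer. If the peak returns at about a tenth of its original size, detergent is what matters. Compare equal proportions of load and fractions, boiled in SDS, to be sure the vanishing wasn't simply your detection limit.
4. Rerun with both detergents throughout, for example 0.5 to 1% sarkosyl plus your DDM, without magnesium or calcium. Freely moving polymers should appear at the void, around 8 mL on a 10/300 column. Even a partial shift towards it suggests adsorption, and needn't mean reassembly.

For actual sizing, I'd move to a 10 to 40% sucrose gradient containing sarkosyl, with SDD-AGE of the fractions and pellet, because these polymers exceed the S200's range. Run both the load and the 14 mL fraction alongside monomer and size standards. Truly small species will stay near the top. Until then, label the SEC fractions by elution volume only. Clean the column with 0.5 M NaOH before reuse, as retained seeds could contaminate your monomer preparations.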